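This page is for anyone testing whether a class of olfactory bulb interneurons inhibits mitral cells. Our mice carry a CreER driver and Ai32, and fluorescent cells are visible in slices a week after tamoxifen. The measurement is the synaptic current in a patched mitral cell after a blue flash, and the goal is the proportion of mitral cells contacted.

Most people would start recording as soon as cells glow. However, light may then be unable to fire them, probably because opsin is still accumulating, so real connections look absent.

1. **Wait at least three weeks after tamoxifen.** This matters most. Induce earlier if you need young tissue.
2. **Establish your own interval.** The three-week guide rests on one spinal line and may differ in the bulb. Measure peak photocurrent in labelled cells at −70 mV with 500 ms of light, plot it against days since induction, and use one interval for every group.
3. **Measure spike probability and jitter from rest at 0.1, 2 and 10 Hz.** Use your mapping light. Even with constitutive expression, some populations falter at 2 Hz while others follow 10 Hz, for untested reasons.
4. **Begin mapping with ten 5 ms pulses at 0.1 Hz.** Faster trains can reject real inputs. Look for short, fixed latencies and confirm with tetrodotoxin plus 4-aminopyridine.
5. **Score negatives only after verifying interneuron spiking.** Otherwise, silence says nothing about wiring.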